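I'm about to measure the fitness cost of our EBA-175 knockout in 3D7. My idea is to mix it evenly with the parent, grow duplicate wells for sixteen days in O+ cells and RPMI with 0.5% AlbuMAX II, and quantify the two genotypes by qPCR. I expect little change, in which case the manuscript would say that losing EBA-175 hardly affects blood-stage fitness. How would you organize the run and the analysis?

Add a matching set of wells in human serum before you write that sentence. A 3D7 line missing the related ligand EBA-140 barely slips in AlbuMAX, yet in serum its ratio to wild type is almost halved each cycle. The same has not been established for EBA-175, but your design would miss it.

Split one batch of base medium, giving half your usual AlbuMAX and half 10% O+ serum, not heat-inactivated. Use the same red cells for both and don't change lots. Give each line a couple of cycles alone in each medium, then mix synchronized rings evenly at 1% parasitemia and 5% hematocrit. Feed daily and cut back to 1% every four days.

Take DNA on days 0, 4, 8, 12 and 16, and calibrate your qPCR with 0, 25, 50, 75 and 100% knockout DNA. For each medium, regress ln(knockout/parent) on days divided by two. The negative slope is your cost per cycle.

If both costs are tightly estimated and near zero, say that the deletion costs little in these two media. If they differ, confirm with another serum lot and a complemented or independent line, and publish both values.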